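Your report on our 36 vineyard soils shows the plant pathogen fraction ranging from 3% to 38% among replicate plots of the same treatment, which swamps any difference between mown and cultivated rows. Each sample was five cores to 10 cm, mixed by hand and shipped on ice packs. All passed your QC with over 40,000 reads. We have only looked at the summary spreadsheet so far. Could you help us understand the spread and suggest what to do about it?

The likeliest explanation is patchiness in one or two abundant fungi. A fragment of infected root or plant debris can dominate the small amount of soil extracted, and hand mixing won't prevent that. Read depth is ample, although passing QC doesn't show that a subsample represents its plot.

Start with the full taxon table and see what makes up the pathogen fraction in the five highest and five lowest samples. Different taxa spiking in individual samples suggest debris or local hotspots. If Fusarium, Alternaria or Cladosporium dominate, the label may be misleading, as these genera include many decomposers. Recalculate without them and examine known grapevine pathogens separately. Check the hosts of any other dominant taxa too, since the label also covers fungi that attack the grasses, weeds or moss in the rows. Also plot the values by field position, shipment and extraction batch, to reveal gradients or handling effects.

The most direct test is to re-extract three high and three low samples in triplicate, after sieving any remaining soil to 2 mm and mixing thoroughly. If the repeats disagree, re-extract all 36 from better homogenised soil. If they agree, the variation probably arose in the field, and next time you should pool 15 to 20 cores per plot at a consistent distance from the vines.

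Meanwhile, keep the high samples in, account for any blocks, and report the treatment difference with its confidence interval, since this spread could hide a real effect.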